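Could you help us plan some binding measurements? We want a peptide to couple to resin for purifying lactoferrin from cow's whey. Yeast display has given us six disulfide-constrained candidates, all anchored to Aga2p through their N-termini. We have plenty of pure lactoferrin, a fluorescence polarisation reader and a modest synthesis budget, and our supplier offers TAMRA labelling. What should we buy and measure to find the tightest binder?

Most people would put TAMRA where Aga2p used to be and choose the lowest Kd. That could discard your best ligand, because an end that tolerates a protein fusion may still lose much of its affinity with a dye. Nanomolar binding can appear micromolar, although the evidence is too limited to say how commonly.

On your budget, I would proceed as follows.

1. Buy each candidate unlabelled and in one labelled form.
2. Titrate lactoferrin into roughly 1 nM conjugate, and obtain its Kd from a quadratic binding fit.
3. Choose a tracer, add enough lactoferrin to bind 50–80% of it, and titrate in each unlabelled peptide. Fit the full competitive equilibrium using that tracer's own Kd, since the usual IC50 shortcut ignores depletion.
4. Arrange surface plasmon resonance if values crowd around the lactoferrin concentration, or if a candidate fails to compete and might bind elsewhere.
5. Choose by unlabelled affinity. Where a conjugate is much weaker than its parent, try labelling the opposite end.

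Your resin linker is another new attachment, so measure binding again after adding it.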